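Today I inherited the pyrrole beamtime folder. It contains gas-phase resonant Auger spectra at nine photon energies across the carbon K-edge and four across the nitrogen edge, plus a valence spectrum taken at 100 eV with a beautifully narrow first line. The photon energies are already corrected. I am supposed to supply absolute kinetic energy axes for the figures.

That narrow origin will calibrate the 100 eV spectrum, but I cannot assume I'll find it on resonance. Core-excited nuclear motion reshuffles vibrational intensity, and exciting equivalent carbons can break symmetry and bring in new modes. If I label an excited level as the origin, my kinetic energies could end up a few tenths of an eV too high.

What I need most is an envelope that stays the same. I'll match resolutions and lay each isolated participator band over its 100 eV counterpart, with free height and offset, for all thirteen spectra. The second band is a candidate, though there is too little evidence to make it a rule. I'll judge each edge separately, especially as an orbital with little nitrogen density may give a faint band there.

For the steadiest band, BE_ref will be its prominent peak's direct binding energy and KE_ref its measured resonant position. Each axis then gets Δ = (hν − BE_ref) − KE_ref added. If Δ traces the absorption profile at fixed analyser settings, I'll reconsider my choice.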